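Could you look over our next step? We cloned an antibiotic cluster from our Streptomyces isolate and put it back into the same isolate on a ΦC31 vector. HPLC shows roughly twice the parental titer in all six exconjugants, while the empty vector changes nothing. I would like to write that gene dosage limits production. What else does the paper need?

Build a strain whose only copy of the cluster sits at the ΦC31 site, and compare it with your exconjugants before crediting dosage. You changed both copy number and chromosomal context. One relocated copy can raise titer as much as two copies do, although it may give no gain at all. Your empty vector covers only the backbone and site disruption, and neither consistent clones nor a neat doubling separates the explanations.

1. Delete the native cluster and confirm that production stops. Where feasible, remove everything the construct carries, or leftover regulatory and resistance genes will end up duplicated.
2. Integrate the same construct into the deletion strain and the parent. Yours is suitable because it came from that parent.
3. Verify copy number and location by pulsed-field electrophoresis with Southern blotting and junction sequencing, since ΦC31 vectors can also enter secondary sites.
4. Ferment several independent clones of each type beside the parent and empty-vector control. Compare distributions, not the best clones.
5. Call the empty-vector titer E, the relocated single-copy titer R, and the two-copy titer D. Relocation contributes R − E, and also having the native copy contributes D − R. If R matches E and D exceeds both, dosage is supported. If R matches D, relocation suffices, though precursor supply might cap both. An intermediate R suggests that both contribute.
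6. Follow biosynthetic, regulatory and resistance transcripts over time. Higher expression fits either explanation, so this cannot replace step 5.

Evidence for position effects in native producers is limited and labs' results are mixed, so check your own isolate. If you publish first, say that the integrated cluster raised titer, that the vector alone does not explain it, and that copy number, context or both could be responsible.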